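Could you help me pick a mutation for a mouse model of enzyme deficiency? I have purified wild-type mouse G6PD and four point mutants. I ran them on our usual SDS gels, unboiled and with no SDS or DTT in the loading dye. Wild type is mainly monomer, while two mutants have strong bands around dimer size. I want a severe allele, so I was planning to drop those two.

With human G6PD, active enzyme runs as roughly 70% monomer under these conditions, and severe variants with poor structural NADP+ binding survive as a slower, dysfunctional dimer. You could be discarding the very alleles you want. However, reports from different labs are mixed, and this reading needs validating for mouse protein.

Rerun everything after identical incubation, adding human wild type and K403Q as normal and defective references. Spread out the region near 116 kDa and give the top, middle and bottom dimer positions their own boxes. Subtract background, then express each, and the monomer, as a share of those four signals combined. Compare the mutants with mouse wild type in at least three independent runs, using one-way ANOVA followed by Dunnett's test.

Shortlist any that gain top dimer at the expense of monomer. Then assay all four mutants for activity, look for missing tetramer by size exclusion, and make sure full denaturation erases the shift. Trust the gel for mouse enzyme only if slow dimer accompanies lost function.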